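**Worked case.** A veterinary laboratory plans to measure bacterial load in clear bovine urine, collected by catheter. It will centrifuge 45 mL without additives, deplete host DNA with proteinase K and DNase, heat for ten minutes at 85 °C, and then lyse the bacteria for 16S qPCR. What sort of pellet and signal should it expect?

**Solution.** Leftover DNase might seem a threat, but the heating inactivates it before bacterial DNA is released.

Spinning an untreated fluid also concentrates anything else that sediments, and this can burden later steps. In raw milk, casein forms a clot that probably hinders proteinase K. Adding EDTA before the spin prevents this, giving three- to fourfold more signal than treating the pellet.

That clot requires casein, however, and urine has none. The laboratory should expect a small sediment of cells and debris, with no casein penalty on its Ct values. It can centrifuge the urine as collected, proceed to host depletion, and read the signal against its usual extraction blanks.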